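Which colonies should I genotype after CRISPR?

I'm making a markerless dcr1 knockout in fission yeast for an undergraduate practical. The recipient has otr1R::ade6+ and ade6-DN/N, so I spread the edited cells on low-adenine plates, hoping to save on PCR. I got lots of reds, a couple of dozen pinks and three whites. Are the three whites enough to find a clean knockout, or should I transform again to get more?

Your knockouts are probably among the pinks. The native ade6 allele determines how desilenced cells look. Even clr4∆, which is nearly white with ade6-m210, is definitely pink with ade6-DN/N, and so is dcr1∆. Borrow a clr4∆ reporter strain with your allele, patch your colonies next to it, and genotype those that match. Whiter does not mean more thoroughly desilenced heterochromatin. Those three could have chaperone or transcription mutations, or a silenced pigment gene. Not every lab gets the same result, so check by including them in the PCR.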